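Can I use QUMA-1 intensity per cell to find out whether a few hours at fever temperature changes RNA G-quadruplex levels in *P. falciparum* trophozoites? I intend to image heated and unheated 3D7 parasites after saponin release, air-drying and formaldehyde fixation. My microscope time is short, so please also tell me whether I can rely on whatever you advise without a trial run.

Your intensities will come from dye throughout the parasite, and in this preparation much of that signal looks nuclear and is DNase-sensitive. You need no trial to know that total brightness overstates RNA, or to adopt parallel DNase, RNase and buffer-only slides. The size of the overstatement cannot be taken on trust, because the evidence is limited and qualitative. Digestion also needs checking in your hands, using DAPI to confirm DNA loss. Run all three slides at both temperatures, image identically, and count only RNase-sensitive, DNase-resistant signal as candidate RNA quadruplexes.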